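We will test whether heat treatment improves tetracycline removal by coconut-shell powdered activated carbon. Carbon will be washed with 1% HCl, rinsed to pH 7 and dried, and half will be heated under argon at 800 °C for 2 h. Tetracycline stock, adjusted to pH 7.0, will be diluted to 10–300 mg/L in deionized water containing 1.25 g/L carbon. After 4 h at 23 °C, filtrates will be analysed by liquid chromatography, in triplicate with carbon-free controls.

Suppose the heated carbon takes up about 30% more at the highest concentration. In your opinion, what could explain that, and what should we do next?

The most likely explanation is that heating has made a better adsorbent. At 800 °C, many surface oxygen groups decompose, leaving less hydrated graphitic surface for tetracycline's rings to bind and possibly opening blocked pores.

Your solutions have no added buffer, so could pH produce the difference instead? The heated carbon will be more basic and may raise the pH. Above roughly pH 7.7, however, tetracycline becomes mainly anionic and more soluble, which generally weakens adsorption. Drift would therefore tend to shrink the heated carbon's advantage. Also, at 300 mg/L, or about 0.7 mM, the remaining tetracycline provides some buffering. Drift could alter the size of the gain, but is unlikely to have created it.

Next, run a time course to 48–72 h, since four hours may reflect faster uptake as well as greater capacity. Then compare equilibrium isotherms at a matched final pH. Measure nitrogen surface area, pore sizes and surface oxygen for both carbons. If the advantage disappears per unit of accessible area, pore opening explains it, and if it persists, surface chemistry is the better explanation.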